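The dye LysoTracker Deep Red lights up the living rim of a tumour spheroid. Although it is known as a stress marker, its total signal falls with drug dose, because treated spheroids have less living tissue to stain.

A legume protein gel containing calcium can crush more easily after heat setting, which suggests a weak network. The softness probably comes instead from trapped bubbles that heating enlarges. In both cases, a bystander property moves the reading.

**Exercise**

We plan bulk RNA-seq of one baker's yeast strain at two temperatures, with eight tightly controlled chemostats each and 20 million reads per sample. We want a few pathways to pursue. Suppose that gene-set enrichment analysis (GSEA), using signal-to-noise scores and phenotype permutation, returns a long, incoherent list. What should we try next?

**Solution**

The ranking compares items that differ in precision as well as response, and dividing by noise promotes the precise ones. Read count is the bystander here, like tissue amount or trapped air. When replicates barely differ, abundant genes score higher for the same fold change. Shuffled labels cannot reproduce those extremes, so sets with no excess of changed genes look enriched, however many cultures we add.

For these chemostats this is a suspicion, and it can be tested on the existing counts. Estimate dispersions in edgeR, treating 0.01 or less as a strong warning. Then sort genes by mean normalized count and draw score boxplots for every 1,000 genes. If they keep widening beyond a few tens of reads, submit all expressed genes, ranked by signed score, to preranked GSEA, using gene-set permutation and the classic unweighted statistic. Check the shortlist with camera, because permuting genes ignores their correlation.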